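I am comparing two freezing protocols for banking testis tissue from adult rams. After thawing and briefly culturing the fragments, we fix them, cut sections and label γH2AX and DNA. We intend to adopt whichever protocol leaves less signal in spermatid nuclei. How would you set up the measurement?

Make sure you are ranking DNA damage. In mice, γH2AX antibodies may also label the acrosome, although this is unverified and some labs see nothing in round spermatids. Should it happen in rams, freezing-induced acrosome distortion could shift your ranking, even with perfect no-primary and sex-body controls.

Begin with unfrozen tissue, adding about 5 µg/mL peanut agglutinin to show acrosomes. Take sequential confocal stacks at roughly 0.3 µm intervals, with single stains to exclude bleed-through. At each stage, see whether γH2AX follows the acrosome in individual planes.

Where it does not, use the full DAPI outline. Where it does, remove the acrosome plus a border set by measured blur. Count foci in round spermatids and measure mean intensity above background in elongating ones. Compare like steps, since elongation itself brings true γH2AX.

If you mask, see whether each ram's ranking holds without masking and with a broader border, and report lost volume and unscorable cells. Before choosing a protocol, corroborate the difference with a second γH2AX antibody and TUNEL.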